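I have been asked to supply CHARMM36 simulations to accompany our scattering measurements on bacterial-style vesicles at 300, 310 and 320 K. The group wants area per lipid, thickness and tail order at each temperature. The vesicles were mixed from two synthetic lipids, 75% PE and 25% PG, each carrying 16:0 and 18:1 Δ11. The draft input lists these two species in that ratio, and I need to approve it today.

Packing data arise from all the chains in a sample. When a natural extract is cut down to its dominant species, lost variety and inflated saturation can over-order the model, especially when cold. I would then preserve the saturated fraction, with a doubly kinked lipid if needed, and try Δ9 for Δ11, checking against the full composition because labs report mixed results. But these vesicles contain just two synthetic lipids, and the input has both. Nothing was dropped. I will keep Δ11, run the draft and compare it with the scattering.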